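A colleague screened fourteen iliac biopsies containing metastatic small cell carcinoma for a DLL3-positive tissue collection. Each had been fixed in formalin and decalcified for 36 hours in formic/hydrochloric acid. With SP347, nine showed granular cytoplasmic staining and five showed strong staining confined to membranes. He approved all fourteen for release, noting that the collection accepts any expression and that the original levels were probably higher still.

On review, only the nine with cytoplasmic granules should be released. His reasoning assumes that acid can only lower staining, but exposure this long can also make DLL3-negative cells membrane-positive. The other five need the label "indeterminate, possible decalcification artefact", however strong they look. A negative label would also be unjustified, as genuine staining may have been destroyed. He should seek undecalcified tumour from those lesions, since recuts carry the same damage. The artefact's frequency in tissue is unknown, and an identically decalcified negative control would help him check his process.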